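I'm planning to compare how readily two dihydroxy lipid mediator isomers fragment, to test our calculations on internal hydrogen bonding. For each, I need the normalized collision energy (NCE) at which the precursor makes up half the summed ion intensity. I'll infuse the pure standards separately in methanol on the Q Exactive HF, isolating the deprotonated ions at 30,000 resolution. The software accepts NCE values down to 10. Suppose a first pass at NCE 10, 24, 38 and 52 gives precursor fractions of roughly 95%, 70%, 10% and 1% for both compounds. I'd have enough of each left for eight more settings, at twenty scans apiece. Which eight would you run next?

Your first pass would put both crossings between 24 and 38. A straight line between those points reaches half at about 28.7, while a sigmoid gives about 28. Settings near 10 or 52 would add almost nothing, and since the isomers look alike at this spacing, any difference is probably small. The remaining material belongs on the steep part of the curve.

NCE is scaled by precursor mass and charge, but your isomers share both, so equal settings mean equal applied energies. The collision cell also traps the products and can break them further, sending some signal below the scan range. That should matter most at high energies, well beyond your crossing, although your midpoint will still describe detected ions rather than an absolute dissociation threshold.

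Methanol competes for hydrogen bonds in solution, but it is gone before collision, and flexible ions should have time to refold. Any methyl ester it forms falls outside the isolation window. The heated source can cause some water loss, but isolation excludes those products as well.

The Orbitrap's signal decays during acquisition, which can distort ratios, though the short transient at 30,000 makes that a minor worry. Ion loading deserves a little more care, since crowding can alter relative intensities. Twenty scans should average down spray noise, but they are repeated readings of one infusion and will not reveal drift between passes.

I would run 24, 26, 27, 28, 29, 30, 31 and 33 for both compounds, expecting fractions from about 70% down to about 25%. Calculate the fraction in each scan, average by setting, and fit a sigmoid to read off each midpoint. Keep the ion target and scan range identical throughout, and use the repeated 24 as your drift check, treating an isomer difference no larger than that shift as unresolved. I am very confident these settings will bracket both midpoints, but much less sure the isomers will differ measurably.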